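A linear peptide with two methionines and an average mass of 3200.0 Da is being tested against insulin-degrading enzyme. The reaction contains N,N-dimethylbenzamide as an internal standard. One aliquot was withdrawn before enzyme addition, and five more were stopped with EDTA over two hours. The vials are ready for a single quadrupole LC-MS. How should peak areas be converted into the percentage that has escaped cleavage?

Start with what can happen to a molecule. At time t it is unmodified, oxidized but full length, or cut. Call these concentrations U, X and C. If nothing else removes peptide, U + X + C is constant, so the uncleaved fraction is [U(t) + X(t)]/[U(0) + X(0)].

The original mass reports U alone. Since X can approach half the total within two hours, omitting it can produce an apparent half-life of a few hours even when C is zero. Nor can X be borrowed from an enzyme-free tube, because the enzyme preparation may influence oxidation. How often this happens is poorly established, so X must be measured in each vial.

First, locate it. Scan the initial and final samples over m/z 300–1200, looking for fragments as well. Each oxygen adds 15.999 Da and each proton adds 1.007 Da, so n oxygens at charge z give:

m/z = (3200.0 + 15.999n + 1.007z)/z

At charge four, n = 0, 1 and 2 give 801.0, 805.0 and 809.0.

Next, record every form found, using the same abundant charge states throughout. Integrate each at its own retention time, expecting sulfoxides to elute earlier.

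Each area is proportional to concentration and to the amount injected. Dividing by the internal standard cancels the latter, giving:

R(t) = (unmodified area + all oxidized areas)/internal standard area

If the forms respond similarly per mole, R is proportional to U + X, and therefore:

Percent uncleaved = 100 × R(t)/R(0)

Should R drift as oxidation grows, test that assumption with a deliberately oxidized standard and divide each area by its relative response.

Finally, check the balance. Falling R with accumulating fragments justifies a decay fit. Loss without fragments calls for checking adsorption or other modifications. Constant R without fragments supports resistance, provided a known substrate is cut in parallel. State X/(U + X) separately, because full length does not guarantee full activity.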